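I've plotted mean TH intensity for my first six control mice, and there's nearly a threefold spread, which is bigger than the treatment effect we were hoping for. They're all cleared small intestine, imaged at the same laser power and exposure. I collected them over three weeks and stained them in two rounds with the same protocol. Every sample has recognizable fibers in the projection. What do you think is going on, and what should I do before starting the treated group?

The spread is most likely technical, with staining round the first suspect. Mean intensity also depends on clearing, depth and how much empty space you include, so it's a poor measure of innervation. I'd check these in order:

1. Plot the values by staining round, collection date and fixation time. Separation by round suggests a batch effect, while a trend with date points to fixation or storage.

2. Check what you averaged. Lumen, mucosa, mesentery and wall thickness can all shift the mean. The outer muscle can also peel off with the myenteric plexus, barely showing in projections, so rotate a 3D surface and look for exposed submucosa. Mask only wall with both plexus layers intact and, with TH visible, cut out the bright bundles entering from the mesentery. Subtract background and remeasure with and without these trims, since their effect may be small or large.

3. Look through individual slices, since projections hide uneven staining. If TH fades with depth while autofluorescence stays sharp, lengthen antibody incubation. If both fade, improve clearing.

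4. Confirm that the pieces came from the same intestinal level, since ileum can be much brighter than duodenum.

Then reanalyze these six for fiber length or volume fraction within the trimmed masks, checking the segmentation in the dimmest and brightest samples. If the spread shrinks, use that readout. If it persists, stain spare pieces together or compare sections, and use the remaining variation to recalculate group size.

For the experiment, standardize fixation, collect new controls alongside treated mice and balance both across staining rounds. Include a piece from one reference intestine in every round to reveal drift.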